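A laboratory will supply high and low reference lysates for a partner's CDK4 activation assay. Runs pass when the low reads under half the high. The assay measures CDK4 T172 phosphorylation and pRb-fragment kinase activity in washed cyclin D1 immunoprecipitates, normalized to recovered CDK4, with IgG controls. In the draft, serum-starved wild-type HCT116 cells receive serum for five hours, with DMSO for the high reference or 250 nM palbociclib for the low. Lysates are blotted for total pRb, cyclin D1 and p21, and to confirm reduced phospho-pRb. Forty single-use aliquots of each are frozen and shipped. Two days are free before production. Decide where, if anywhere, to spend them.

The low reference has to be low in what the partner measures, which is CDK4 pulled down with cyclin D1 and then washed. Palbociclib at 250 nM should reduce pRb phosphorylation in these cells, so I expect the release blot to look convincing. But that blot reports what the kinase did while the drug was present.

Palbociclib binds reversibly at the ATP site. Lysis and washing can remove it, leaving the recovered enzyme free to phosphorylate the pRb fragment. Nor does occupying that site necessarily prevent T172 phosphorylation, which is added by an upstream kinase. With serum still driving cyclin D1 production and complex assembly, the treated cells could contain as much activated CDK4 as the controls, or more. Some drug might survive the washes and suppress activity, but that would make the reference depend on washing technique and would not ensure a low T172 signal.

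The other safeguards leave this open. IgG controls account for background, normalization handles unequal CDK4 recovery, and single-use aliquots avoid repeated thawing. The cyclin D1 and p21 blots show abundance, which cannot establish the activity of the washed complex. So there is a substantial risk of shipping forty low aliquots that make correctly performed runs fail.

Cells left in starvation medium are the obvious alternative, since they lack the activating stimulus. However, HCT116 carries mutant KRAS and may retain considerable CDK4 activation without serum, so I would not substitute them untested.

I would spend the two days on one small pilot, starving cells straight away and comparing serum plus DMSO, serum plus palbociclib and continued starvation in the partner's exact immunoprecipitation protocol, with both readouts. If palbociclib gives comfortably under half the high on both, produce the draft as written. If it fails and starvation clears that margin, make the starved lysate the low reference. If neither does, hold production until a low condition passes the actual assay.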